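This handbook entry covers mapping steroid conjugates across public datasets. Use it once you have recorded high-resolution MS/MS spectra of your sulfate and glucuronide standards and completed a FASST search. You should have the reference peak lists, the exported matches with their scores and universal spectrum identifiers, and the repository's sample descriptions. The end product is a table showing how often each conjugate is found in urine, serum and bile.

1. Download the original spectrum for every match, and shelve those you cannot get. The search scores simplified spectra, so counting its output directly can inflate totals many times over. Spot checks cannot remove that many errors.

2. Rescore every pair, as this step matters most. Pair unfiltered peaks one-to-one within 0.02 Da and calculate Σ(aᵢbᵢ)/√(Σa² × Σb²) with consistent scaling. Include all peaks in the denominator so that unexplained fragments lower the score.

3. Start with a raw cosine above 0.7 and at least three matched ions, because one shared sulfate fragment says little. Review borderline and sparse spectra by eye.

4. Log the fraction kept for each standard, because losses can be uneven.

5. Search your standards against established, nonputative library entries at identical thresholds. Report the fraction of retained hits whose query matches isomers or different structures. This is a lower bound on ambiguity, since libraries omit unknowns.

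6. Add metadata and count samples only now. Check instrument type, which can mimic biology.

7. Confirm key findings against standards under identical conditions, with retention times within 0.1 minutes, because spectral matches remain putative.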